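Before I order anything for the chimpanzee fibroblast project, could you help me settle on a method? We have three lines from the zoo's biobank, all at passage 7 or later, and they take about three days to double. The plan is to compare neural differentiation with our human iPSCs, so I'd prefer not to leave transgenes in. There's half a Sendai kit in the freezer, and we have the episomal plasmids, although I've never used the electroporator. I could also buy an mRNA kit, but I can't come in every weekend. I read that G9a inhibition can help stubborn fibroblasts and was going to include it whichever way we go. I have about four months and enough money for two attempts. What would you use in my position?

I'd use Sendai without the G9a inhibitor, provided your half kit has stayed at minus 80 and hasn't been repeatedly thawed. The human factors work in chimpanzee cells, it doesn't integrate, and one transduction suits slow fibroblasts and your weekends. Episomal plasmids also work in chimpanzees, but electroporation could cost you scarce cells while you learn. Conventional mRNA kits need daily transfections and do best in vigorous cultures.

1. Spend the first two weeks testing for mycoplasma, freezing backups and confirming biosafety approval for primate cells. Keep passaging to a minimum, as senescence is your main risk.
2. Test a spare well with GFP Sendai if available, to check that the cells take it up.
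3. Transduce about 100,000 cells per line at 30 to 60% confluence. For CytoTune 2.0, use MOIs of 5, 5 and 3 for KOS, c-Myc and Klf4. Check the lot titres first, and prioritise the fastest lines if vector is short.
4. Remove the virus after 24 hours. Replate on day 7 at two densities on Matrigel or laminin-521, with some on feeders as insurance. Switch the next day to iPSC medium, using a weekend-tolerant one such as StemFlex or mTeSR Plus for the feeder-free wells.
5. Pick about six clones per line at weeks 3 to 5, and freeze early. Check Sendai clearance by RT-PCR around passage 10, along with karyotype and pluripotency.

The G9a/DNMT1 inhibitor CM272 can leave you with no Sendai colonies at all, probably because it switches on interferon genes that stop the vector replicating. That may not extend to other G9a inhibitors, mRNA or chimpanzee cells, but I wouldn't risk an attempt on it, and toxicity could also stall these cells. Sodium butyrate at 0.25 mM on days 2 to 12 is a better side arm, and 5% oxygen helps if you have it.

If nothing is emerging by day 28, spend the second attempt on fresh Sendai. If the cells transduced but senesced, use episomal plasmids that include p53 suppression instead, practising with GFP first and screening clones for integration. CM272 can help with episomal plasmids, so try it there in a few wells, starting at 200 nM for 48 hours after transfection, once you've checked that your cells keep dividing at that dose.

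Four months should get you banked clones, but clearance and the neural comparison may run beyond it. Grow both species in the same medium and matrix before differentiating, so culture differences don't pass for species differences.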